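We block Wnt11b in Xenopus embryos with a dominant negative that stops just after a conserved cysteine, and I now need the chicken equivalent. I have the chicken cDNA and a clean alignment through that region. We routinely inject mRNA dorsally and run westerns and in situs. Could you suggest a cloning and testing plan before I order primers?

Orthologous Wnts cut at matching positions can differ in potency, even with that cysteine retained. Stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. Evidence beyond that pair is lacking, so test chicken directly.

Clone the aligned endpoint, one about 12 residues earlier, and any affordable neighbors, without added terminal residues. Inject equal doses into siblings alongside full-length ligand and your frog inhibitor. Blot the chicken proteins through a shared epitope, normalizing to a loading control. Choose a construct that accumulates well and increases absent pitx2c expression. Mainly bilateral expression suggests overactivation.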